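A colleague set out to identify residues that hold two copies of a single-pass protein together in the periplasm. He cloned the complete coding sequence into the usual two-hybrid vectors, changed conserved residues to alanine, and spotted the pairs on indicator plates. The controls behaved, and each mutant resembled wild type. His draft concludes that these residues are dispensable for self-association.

That conclusion is premature, because fusions tethered to the membrane can remain fully positive with a weakened interface. He should repeat the test with the whole periplasmic region expressed in the cytoplasm, omitting the tail, anchor and any signal peptide. Both N-terminal fusions, T18 and T25, should carry each mutation. Provided the domain folds there and wild type signals strongly, a stable mutant that loses color indicates a defect, regardless of his earlier plates. The approach is not widely validated, so he should confirm selected mutants by crosslinking full-length protein in cells.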